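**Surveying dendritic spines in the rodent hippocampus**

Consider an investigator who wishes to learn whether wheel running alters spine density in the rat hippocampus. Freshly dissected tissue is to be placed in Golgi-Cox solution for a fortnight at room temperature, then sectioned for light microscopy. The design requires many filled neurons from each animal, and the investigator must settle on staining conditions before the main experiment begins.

Warm impregnation can conceal many cells. In previously frozen, unfixed human cerebellum, a month near 0 °C reveals about four times the neurons seen after a month at room temperature, with somewhat shorter visible dendrites. Whether fresh rat tissue benefits is unknown. The investigator should therefore take several adjacent slab pairs from one brain, staining half in ice water for 30 days and their partners routinely. Neurons, spine density and reach are scored blind at equal depth. A clear gain with sufficient reach justifies switching. Failing that, a routine that stains well should be retained.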